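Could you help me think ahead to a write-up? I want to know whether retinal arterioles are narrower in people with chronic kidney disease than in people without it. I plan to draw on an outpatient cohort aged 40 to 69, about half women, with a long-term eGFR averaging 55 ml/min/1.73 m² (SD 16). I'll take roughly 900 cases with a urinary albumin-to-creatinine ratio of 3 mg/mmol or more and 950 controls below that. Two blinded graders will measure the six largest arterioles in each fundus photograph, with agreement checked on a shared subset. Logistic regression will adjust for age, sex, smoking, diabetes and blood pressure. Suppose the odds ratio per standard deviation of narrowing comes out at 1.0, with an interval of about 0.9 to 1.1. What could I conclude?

Let's start with what the photograph gives us: the width of the blood column, scaled by the eye's optics. Differences in eye length and focus add noise, but to erase a substantial association they would have to be large or to differ consistently between our groups. We have little reason to expect that here.

Now let's ask what else could give us an odds ratio of 1.0. We sort people by albuminuria, but chronic kidney disease is also defined by an eGFR persistently below 60. With a mean of 55 and an SD of 16, roughly 60% of our cohort falls below that line, assuming an approximately normal distribution. If our sample resembles the cohort, that is about 1,150 of 1,850 people. Even if all 900 cases were among them, about 250 controls would be too. More realistically, around half of our controls have kidney disease.

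That is enough to change the interpretation. If arterioles have nothing to do with kidney disease, we get 1.0. If they narrow with kidney disease, whether or not albumin leaks, both groups contain many narrowed vessels and we can again get something near 1.0. The tight interval cannot separate these explanations. Adjusting for blood pressure could also remove part of a real association, so we should show the estimate with and without it, but that won't repair the control group.

We could conclude that, in this cohort with generally reduced kidney function, arteriolar calibre has little or no adjusted association with albuminuria. We could not conclude that it is the same in people with and without chronic kidney disease. For that, we should define controls as having both an eGFR of at least 60 and a ratio below 3 mg/mmol, and cases as persistently failing either criterion. We should also model eGFR and albuminuria separately, and recruit healthier controls if too few remain.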